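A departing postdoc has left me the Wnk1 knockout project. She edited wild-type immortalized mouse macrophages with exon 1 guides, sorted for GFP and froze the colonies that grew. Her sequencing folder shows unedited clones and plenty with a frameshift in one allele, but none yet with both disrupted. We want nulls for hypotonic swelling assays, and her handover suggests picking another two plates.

A collection like this arises when cells are edited and then must survive weeks of growth before anyone genotypes them. The frameshifts show that the guides cut. One good allele still restrains NLRP3, whereas cells losing both leak more chloride and potassium and probably undergo pyroptosis. More plates would face the same filter.

So I'll switch to a caspase-1-deficient macrophage line, though one missing NLRP3 or ASC would also do. Swelling assays need none of these. I'll reuse her guides, sort, and screen around 35 clones, hoping for about a fifth to be null. Sequence and immunoblot must agree, controls must share the new parent, and propidium iodide will flag dying cells during the assay.

The pyroptosis explanation is an inference from sparse evidence. Recovering nulls with the same guides at similar editing efficiency would support it here. For any later cytokine work, I'll expand floxed CreERT2 macrophages, induce deletion for 48 hours with 4-hydroxytamoxifen, and use the population straight away.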